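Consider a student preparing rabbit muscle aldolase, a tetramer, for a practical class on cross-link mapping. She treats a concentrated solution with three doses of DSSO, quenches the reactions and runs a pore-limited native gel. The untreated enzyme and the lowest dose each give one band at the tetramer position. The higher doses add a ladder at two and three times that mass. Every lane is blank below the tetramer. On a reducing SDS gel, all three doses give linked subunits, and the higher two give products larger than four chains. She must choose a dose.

The direction of a change on the gel guides its interpretation. New bands smaller than the starting complex call for caution, because DSSO treatment can make a weakly held assembly separate during electrophoresis even though it survives in solution. A batch showing such bands should be compared with untreated protein by size-exclusion chromatography before anyone discards it.

In this example, nothing runs below the tetramer, so there is no apparent dissociation to investigate. The extra species are larger, and products exceeding four chains survive both detergent and reduction. They have the conventional explanation: separate tetramers have been covalently joined, as happens more readily when protein and reagent are concentrated. Digesting them would mix contacts between particles with contacts inside one particle.

The student should therefore choose the lowest dose, which links subunits while preserving a single native species, and proceed to digestion. She need not drive all the monomer into linked products. Afterward, she can map the links onto the known structure, expecting most to span no more than about 26 Å between alpha carbons.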